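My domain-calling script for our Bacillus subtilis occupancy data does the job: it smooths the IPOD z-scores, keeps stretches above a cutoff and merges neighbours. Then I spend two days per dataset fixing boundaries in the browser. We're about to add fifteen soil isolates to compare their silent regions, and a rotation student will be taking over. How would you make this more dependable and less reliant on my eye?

Keep the script, but first make it call negative domains too. In B. subtilis, DNA bound by the silencer Rok is depleted in the IPOD extraction, so keeping only high scores misses it. Multiply the scores by -1, recompute the cutoffs and call again, keeping the two classes separate. Require troughs to be present before any polymerase subtraction and to have low polymerase occupancy or expression, then check that you recover known Rok targets.

For boundaries, use your hand-corrected datasets to tune the script once. The most useful change is usually two thresholds: a high one to seed a domain and a lower one to extend it, which stops noise from fragmenting the edges.

As starting values, try a 500 bp rolling median, seeds above the 90th percentile, extension to the 75th, merging across gaps under 250 bp and a 1 kb minimum. Tune on some curated datasets and test on the others. Once its positive calls agree with you about as well as replicates agree with each other, freeze the settings. If they can't, try a hidden Markov model with positive, background and negative states.

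Map each isolate to its own assembly, since silent regions are often accessory DNA missing from the reference. Mask repeats and low-input positions, and require support in both replicates. Compare continuous scores across aligned regions, because percentile cutoffs can hide global differences, and keep absent DNA distinct from DNA that is present but unoccupied.

Give the student one version-controlled command that produces domains, replicate agreement and plots of doubtful calls, plus a test dataset with known output. Let them flag problems without moving boundaries. Any recurring problem should become a rule applied to every isolate.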